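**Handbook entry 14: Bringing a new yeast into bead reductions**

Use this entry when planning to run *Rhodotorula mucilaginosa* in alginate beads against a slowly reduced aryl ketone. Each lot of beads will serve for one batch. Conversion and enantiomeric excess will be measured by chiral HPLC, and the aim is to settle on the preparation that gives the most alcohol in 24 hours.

1. **Consider zinc as well as calcium for gelling.** Defaulting to calcium costs *Candida parapsilosis* WY12 about 10–30 percentage points of conversion on certain slow piperazine ketones. Whether *Rhodotorula* behaves likewise is unknown, so compare them.
2. **Divide one cell–alginate slurry in two.** This gives both batches the same starting cells. Set half in calcium chloride as usual. Drip half into chilled 2% w/v zinc chloride and cure for 12 hours.
3. **Rinse each batch three times with 100 mL of 50 mM Tris, pH 7.5.** This removes excess salt. Collect the zinc waste.
4. **Run the actual aryl ketone in triplicate on fresh beads, matching cell mass and pH.** An easy substitute can plateau equally in both and hide a difference.
5. **Measure conversion at 2, 4, 8 and 24 hours, and final enantiomeric excess.** Extra conversion must not cost selectivity.
6. **If neither batch converts, try an easy ketone.** This checks activity. Remake inactive beads, or change catalyst if both work.
7. **Adopt zinc if it leads beyond replicate scatter with equal selectivity.** Otherwise, stay with calcium.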